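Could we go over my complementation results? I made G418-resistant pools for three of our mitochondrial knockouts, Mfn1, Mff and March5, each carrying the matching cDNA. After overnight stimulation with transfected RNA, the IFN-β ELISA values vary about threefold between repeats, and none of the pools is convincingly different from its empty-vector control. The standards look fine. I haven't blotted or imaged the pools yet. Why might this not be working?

My best bet is that the pools express little of the cDNAs, since G418 often leaves resistant non-expressers. Blot them beside parentals and knockouts, and stain for the protein and TOM20 to see what fraction has normal mitochondria. If expression is patchy, sort or remake them with an IRES-linked lentiviral marker. If it's excessive, use a weaker promoter, because overexpression also disturbs mitochondria.

Variable transfection, overnight cell death and late sampling could also hide a rescue. Plate equal numbers without G418, use one transfection master mix, measure Ifnb1 mRNA at six hours, and normalise to parentals within each repeat.

Check that the empty-vector knockouts actually differ from parentals, remembering that March5 loss may increase signalling. If they do, and correct expression restores morphology but not interferon, suspect clonal artefacts and test independent knockouts. For Mff, first compare phospho-S146 relative to total Mff with parentals, since stable expression can raise phosphorylation at this AMPK site, favouring fission over signalling. If it's high, try transient wild-type Mff or stable S146A.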